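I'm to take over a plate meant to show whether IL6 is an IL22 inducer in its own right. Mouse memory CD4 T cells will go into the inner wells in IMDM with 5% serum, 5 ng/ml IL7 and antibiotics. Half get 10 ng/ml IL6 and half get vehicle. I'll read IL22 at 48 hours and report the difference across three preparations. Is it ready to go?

Only one thing varies, which looks tidy. But the claim concerns a factor acting unassisted, and every well contains a second one that the cells can sense. Taking a difference cancels that second factor only if the two effects simply add. If it makes the cells more responsive instead, its contribution sits entirely in the treated wells.

So I'd really be comparing IL6 plus IL7 against IL7. In one mouse lymphoma line, this much IL7 gives almost no IL22, 10 ng/ml IL6 gives a little, and together they give more than the sum. That's thin evidence for memory cells, but this plate couldn't reveal the same behaviour, and I might present a feeble inducer as a good one.

It isn't ready, because constant IL7 and a vehicle control can't remove synergy. I'll wash the cells well and restore 5 ng/ml IL7 to only half. Each half gets IL6 at 0, 1, 10 and 50 ng/ml and a positive control. At each dose, A is IL6 alone minus vehicle, and B is both cytokines minus IL7 alone. A answers the original question, and B − A measures the interaction.

Two days without IL7 could lower A just by killing cells, so I'll also calculate both per viable cell. If survival or the positive control falls off, I'll shorten the assay to 24 hours and note that this could miss later enhancement.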